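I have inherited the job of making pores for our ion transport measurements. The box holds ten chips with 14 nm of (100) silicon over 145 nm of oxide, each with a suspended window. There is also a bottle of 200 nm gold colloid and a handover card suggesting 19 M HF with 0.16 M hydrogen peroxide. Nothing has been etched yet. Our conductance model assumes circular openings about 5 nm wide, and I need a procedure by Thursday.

The number that worries me is 0.16 M. The card easily satisfies the bulk rule that HF should make up over 0.7 of the combined moles of HF and peroxide. But my gold has just 14 nm to go before oxide stops it. With that much oxidant, I should expect it to keep cutting laterally. The resulting slits would be under 10 nm wide but could run for micrometers, which would wreck our model.

I therefore want about 20 mM peroxide with the HF unchanged. Going only to 80 or 40 mM would not reliably give circles.

Is the colloid suitable? My diameter-to-thickness ratio is about 14, far above the 1.1 needed for particles to detach in a low-peroxide bath. I can expect 4–5 nm pores with about 1 nm of spread. Smaller gold offers me nothing, since it can lodge at ratios of 0.8–1.1 and sinks through below that.

This will be my order of work.

1. I will deposit gold on one chip, count it by dark-field microscopy and protect the exposed oxide behind the window.
2. I will combine water, 49% HF and 30% H2O2 at 160:320:1 by volume just before use, with full HF precautions because small skin exposures can be lethal.
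3. I will etch with a 15 µL drop for about 60 seconds and rinse.
4. I will scan several micrometers at a time by SEM. Slits mean repeating with half the peroxide and the same HF.
5. I will count circular undercuts by differential interference contrast. On windows with this oxide thickness, widths above 180 nm suggest open channels.
6. I will measure the pore diameters by TEM.

Support for the peroxide level is qualitative and comes from slightly thicker silicon, so the other nine chips wait until this one passes.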